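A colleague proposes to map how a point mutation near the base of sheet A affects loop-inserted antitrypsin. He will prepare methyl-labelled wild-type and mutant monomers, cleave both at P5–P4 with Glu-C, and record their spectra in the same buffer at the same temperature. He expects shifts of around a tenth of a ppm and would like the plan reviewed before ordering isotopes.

Small shifts in this region are misleading when a Glu-C-cleaved monomer is compared with polymer. There, the position of the cut creates differences that resemble effects of polymerisation, and the monomer should be made with chymotrypsin instead. This plan, however, compares two monomers cut at the same bond. Both have the same shortened strand and the same chain ends, so a difference between them can be attributed to the mutation. Changing protease would sacrifice labelled protein as covalent complex for no benefit. He should go ahead with Glu-C as planned.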